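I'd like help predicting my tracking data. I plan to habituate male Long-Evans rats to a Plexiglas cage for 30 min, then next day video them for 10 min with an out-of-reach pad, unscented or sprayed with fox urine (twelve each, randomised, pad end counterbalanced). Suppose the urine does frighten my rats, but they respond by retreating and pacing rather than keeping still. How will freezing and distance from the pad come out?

Tracking software scores freezing as sustained immobility, so a frightened rat that paces will accumulate very little of it. Controls, already familiar with the cage, will explore and sometimes sit quietly, and those pauses may be scored as freezing. Distance from the pad captures retreat whether or not the rat keeps still, and counterbalancing the pad end prevents a side preference from mimicking it.

An unscented control cannot separate predator fear from a reaction to an unfamiliar smell. That would matter for a claim that the response is specific to predators, but you have stipulated that the urine frightens the rats, so it does not alter this prediction.

Expect freezing in the urine group to be about the same as in controls, or lower if pacing replaces resting. Their mean distance from the pad should be greater, with more time at the far end and probably a longer total path. Pacing along the whole cage would shrink that gap, but with retreat the fear will show up in position while the freezing score misses it.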